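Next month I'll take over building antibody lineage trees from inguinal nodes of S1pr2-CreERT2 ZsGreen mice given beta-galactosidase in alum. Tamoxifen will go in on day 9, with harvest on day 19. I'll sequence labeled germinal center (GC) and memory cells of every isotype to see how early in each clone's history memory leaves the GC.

I mustn't automatically read memory near a root as early exit. Activated B cells get labeled too, and labeled memory can include little-divided, barely mutated cells that perhaps never entered a GC. Other labs' results vary, so I'll inspect my labeled IgD⁺ memory sequences first. Widespread, substantial mutation would favor using the label alone, while many near-germline sequences would suggest a mixture. In that case, since a switched gate would prune real branches, I'll add Vav-tTA and tetO-H2B-mCherry, give doxycycline on days 6 to 12, and build trees with mCherry-low memory, drawing conclusions about those highly divided, predominantly GC-derived cells.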